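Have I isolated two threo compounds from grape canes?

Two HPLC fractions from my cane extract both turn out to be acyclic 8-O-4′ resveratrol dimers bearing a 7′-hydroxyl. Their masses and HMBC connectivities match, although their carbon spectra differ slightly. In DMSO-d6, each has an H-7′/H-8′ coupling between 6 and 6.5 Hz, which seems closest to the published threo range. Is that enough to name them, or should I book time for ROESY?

You probably have one of each. In DMSO-d6, erythro couples almost exactly like threo, possibly because of conformational averaging. ROESY will not separate them, and both measurements fail for the 7′-ethers too.

Find C-7′ and C-8′ by HSQC and HMBC, and compare carbon spectra acquired identically. Provisionally call the fraction with both signals about 0.5–1 ppm higher threo. Then redissolve both in acetone-d6 and read the H-8′ doublets. Threo should approach 7 Hz, while erythro should sit slightly below 6. Support for this check is limited, so require both criteria to agree.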